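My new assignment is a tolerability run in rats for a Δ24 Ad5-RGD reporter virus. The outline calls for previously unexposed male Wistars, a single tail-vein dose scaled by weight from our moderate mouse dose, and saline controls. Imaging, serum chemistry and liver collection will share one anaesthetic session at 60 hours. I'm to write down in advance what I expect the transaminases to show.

All the measurements land in the same session, so however many we make, they amount to one snapshot. If delivering an agent causes one kind of damage and its subsequent action causes another, a snapshot can catch either and miss the other entirely.

In mice, delivery itself seems to matter. Liver macrophages can die within the hour, probably because of the capsids, and enzymes can be up at 12 hours yet normal two days after dosing. Damage linked to viral gene expression comes around 48–72 hours, when it comes at all. Our session covers only that second window. Normal transaminases are thus plausible, but I'd be wrong to translate them into "well tolerated". I can't confidently predict them either, since labs get mixed results on late injury in mice, and it is sometimes severe.

Whether rats have the early phase on the same schedule is a guess until we look. I'll ask for a pilot with virus and saline groups sampled at 6, 12, 24, 48 and 72 hours, measuring ALT, AST and LDH. If my suspicion holds, the early samples should rise above saline, whatever happens afterwards.

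For the main run I'll pencil in a 12-hour bleed as well as the 60-hour one, adjusting both after the pilot. My written prediction will be that an early rise is possible, a late rise is uncertain, and normal enzymes at just one of those times won't establish safety.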